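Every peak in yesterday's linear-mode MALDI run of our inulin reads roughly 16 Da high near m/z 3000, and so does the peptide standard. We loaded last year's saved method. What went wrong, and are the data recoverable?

The saved method almost certainly loaded last year's calibration, and the data should be recoverable. Potassium replacing sodium also adds 16 Da to inulin, but wouldn't shift a protonated peptide standard by that amount.

Copy the raw files, open yesterday's standard and assign its peaks manually, widening the search window to about 1% because your error is over 5,000 ppm. Use average masses unless the isotopes are resolved. Fit at least three peaks spanning your range, or five or more for a quadratic fit, then apply that calibration to every spectrum acquired with the same settings. Don't simply subtract 16, because the error usually changes with mass.

Afterwards, the inulin peaks should be 162.14 apart, with sodiated DP18 at an average m/z of 2959.5 and DP19 at 3121.7. If the standard comes right but the inulin stays high, look at potassium adducts then. If the standard has too few peaks, calibrate on the inulin ladder itself, which is fine for chain length distributions but can't independently confirm identity or adduct.

Next time, calibrate on a spot beside your samples before acquiring. If the error returns or varies across the plate, check that the target is seated flat, then have the high-voltage supply checked.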